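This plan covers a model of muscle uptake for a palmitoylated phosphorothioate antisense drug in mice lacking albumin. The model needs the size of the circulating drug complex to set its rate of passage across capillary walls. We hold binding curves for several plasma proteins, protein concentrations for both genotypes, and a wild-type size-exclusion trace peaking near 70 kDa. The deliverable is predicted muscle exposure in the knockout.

The provisional size input will remain 60–80 kDa, since defaulting to lipoproteins could overstate it severalfold. Histidine-rich glycoprotein is about albumin's size and binds the oligonucleotide itself tightly, so it may take over despite its scarcity. We will rank every carrier, including backbone binders, by w = C/Kd, using knockout binding-site concentrations, and sum the trace-level shares w/(1 + Σw) by size. Evidence is limited, so we will check knockout plasma at the dosed concentration, where scarce carriers may saturate. Peak position alone will never justify labeling a complex as albumin.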